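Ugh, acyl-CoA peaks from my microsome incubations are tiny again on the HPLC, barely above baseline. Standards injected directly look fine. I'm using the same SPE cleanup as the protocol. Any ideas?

My best bet is that you're losing the acyl-CoA during workup, since direct standards only show that the HPLC works. To locate the loss, put a known amount, say 2 nmol, into buffer, already quenched microsomes and live microsomes. Incubate the live sample, process all three and compare with direct injection, keeping every pellet, flow-through and wash.

- If recovery is poor from buffer, suspect the SPE. Assuming it's C18, condition with methanol and then buffer, keep the bed wet and dilute the sample to about 10% organic solvent before loading. Acyl-CoA in the flow-through or wash means too much solvent there. If it never comes off, try several bed volumes of 80% methanol containing 20 mM ammonium acetate. Evaporate gently and redissolve in 30 to 50% methanol, since long chains stick to tubes.

- If buffer is fine but quenched microsomes are poor, it's probably leaving with the protein. Long-chain acyl-CoAs bind BSA and membranes and precipitate in acid. Quench with isopropanol and acetonitrile buffered with phosphate near pH 5, then re-extract the pellet. If you use a chloroform partition, check the upper phase and interface.

- If only the live sample is poor, thioesterases or acyltransferases are consuming it. Try 2, 5 and 15 minutes with less protein, wash the microsomes and add about 1 mg/mL fatty acid-free BSA. Keep the pH near 7, because alkali also cleaves the thioester.

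- If all three recover well, the reaction is making too little. Use fresh CoA, fresh ATP and magnesium if it's a synthetase assay, and a microsome batch known to be active. Check the expected yield too, since 100 pmol with only a tenth injected is marginal at 260 nm.

From now on, add heptadecanoyl-CoA at the quench to track recovery in every sample. If the cartridge remains troublesome, inject the clarified, diluted extract through a guard column. For very low yields, switch to radiolabel, fluorescent etheno derivatives or LC-MS.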